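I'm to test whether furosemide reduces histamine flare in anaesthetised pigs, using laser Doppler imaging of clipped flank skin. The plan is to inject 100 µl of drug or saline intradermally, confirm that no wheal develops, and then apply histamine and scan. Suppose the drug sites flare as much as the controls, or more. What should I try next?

I notice that we pass the pretreatment as inert on a sign different from our endpoint. A sign needing an additional step misses activity that stops short of it. Some working enzymes are blank in isotope exchange assays, probably because those also require the reaction to reverse.

A wheal requires plasma leakage, whereas the scanner needs only increased flow. The drug's own dilation could mask inhibition, and raising the dose might worsen that.

In human forearms, saline can produce about 3 cm² of flare and 1 mg of furosemide roughly twice that, without itch or wheal. Reports vary, and pigs may differ, so I'll check. Next I'll scan saline, 0.1 mg and 1 mg without histamine, before injection and every minute for ten minutes, looking for an excess that grows with dose.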